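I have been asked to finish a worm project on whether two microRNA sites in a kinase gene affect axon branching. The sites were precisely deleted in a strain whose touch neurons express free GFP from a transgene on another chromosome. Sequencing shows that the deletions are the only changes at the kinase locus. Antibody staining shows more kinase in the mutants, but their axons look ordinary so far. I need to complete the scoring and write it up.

More protein with no defect in a fluorescent strain makes me ask what the fluorophore is attached to. If it were fused to the kinase, it might reduce activity enough to conceal the effect of overexpression, and I would need to remake the deletions in untagged worms. Here GFP simply fills the neurons. The accumulating kinase is the native protein, so these animals already provide the phenotype test I need, and I can use the strains I was given.

I will compare the mutant with its marker-carrying parent, counting branches blind to genotype in animals of the same age. A short temperature pilot will fix the growth conditions. For expression, I will stain both strains together and take the ratio of their background-subtracted signals in the same neurons.

If the counts agree, I will report that losing the sites raises kinase abundance without detectably changing branching under these conditions. The broader claim that the sites are dispensable would have to wait for a test with a parallel repressor removed.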